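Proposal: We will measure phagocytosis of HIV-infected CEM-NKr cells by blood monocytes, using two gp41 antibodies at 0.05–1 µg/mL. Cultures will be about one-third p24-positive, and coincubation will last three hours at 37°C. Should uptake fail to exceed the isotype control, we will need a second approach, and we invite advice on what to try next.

Review: A short incubation is the obvious suspect in a negative uptake assay, but three hours already allows for the roughly two-hour lag.

I would look at the relative dimensions of the two partners. Ingestion requires one to close completely around the other, and if it cannot, stronger coating is unlikely to rescue it. Here the intended meal, CEM-NKr, is larger than the monocyte. A flat curve could thus reflect the target, and lead you to abandon two active antibodies.

The next step should be a change of target, and I would make it from the outset. This line can give no measurable uptake despite ample infection, probably because it is too large, whereas smaller primary CD4+ T cells can be ingested. Activate those for 48 hours with phytohemagglutinin and use them three to four days after infection, accepting 10–40% p24-positive cells. Keep your doses and timing, with 30,000 targets to 90,000 monocytes.

Published experience is mixed, so include both targets in one run, each with its own isotype control. Specific, surface-CD3-negative uptake with primary cells alone would show that the line caused the negative result.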